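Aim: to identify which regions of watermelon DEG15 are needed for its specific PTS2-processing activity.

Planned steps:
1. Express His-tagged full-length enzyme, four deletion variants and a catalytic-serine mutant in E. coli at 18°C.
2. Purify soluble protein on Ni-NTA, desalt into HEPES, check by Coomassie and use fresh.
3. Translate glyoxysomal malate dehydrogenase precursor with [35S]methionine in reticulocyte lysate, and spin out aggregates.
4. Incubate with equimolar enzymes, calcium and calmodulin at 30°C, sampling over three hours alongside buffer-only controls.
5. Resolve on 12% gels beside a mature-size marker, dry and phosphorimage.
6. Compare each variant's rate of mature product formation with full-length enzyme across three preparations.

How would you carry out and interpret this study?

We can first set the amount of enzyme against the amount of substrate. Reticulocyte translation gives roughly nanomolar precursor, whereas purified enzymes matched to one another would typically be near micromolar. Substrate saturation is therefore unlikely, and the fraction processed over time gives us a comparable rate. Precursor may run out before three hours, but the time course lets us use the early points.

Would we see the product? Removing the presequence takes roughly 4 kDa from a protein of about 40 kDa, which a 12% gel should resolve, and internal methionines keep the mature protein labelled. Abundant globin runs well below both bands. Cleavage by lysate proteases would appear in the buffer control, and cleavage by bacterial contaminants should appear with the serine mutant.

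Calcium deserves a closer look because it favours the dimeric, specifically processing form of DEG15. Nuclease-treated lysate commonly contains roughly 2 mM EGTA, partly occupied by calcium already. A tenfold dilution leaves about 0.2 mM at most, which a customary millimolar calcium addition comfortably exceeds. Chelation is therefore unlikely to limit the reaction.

Supplying calcium does not prove that bacterial protein adopts that form, though, and monomeric DEG15 is a general protease. How would we know which activity we had purified? Both need the catalytic serine, so our whole case rests on one substrate being a selective reporter. A true processing enzyme should also handle other PTS2 precursors, which gives us a simple test.

Reasoning cannot predict its outcome. What the limited experimental evidence suggests is that malate dehydrogenase precursor is misleadingly easy to process, yielding its mature form even with an unrelated protease. Soluble DEG15 from E. coli can cut it yet leave thiolase and citrate synthase unprocessed, even with calcium and calmodulin. Other preparations might do better, but we risk measuring tidy rates with no specific activity present.

I would therefore translate thiolase and glyoxysomal citrate synthase precursors and require full-length enzyme to mature both, allowing an overnight incubation, before ranking deletions on them. Malate dehydrogenase would show only that a protease is active. If our batches fail, we should compare the variants by complementing deg15 plants, scoring thiolase maturation in lines where the variant protein accumulates.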